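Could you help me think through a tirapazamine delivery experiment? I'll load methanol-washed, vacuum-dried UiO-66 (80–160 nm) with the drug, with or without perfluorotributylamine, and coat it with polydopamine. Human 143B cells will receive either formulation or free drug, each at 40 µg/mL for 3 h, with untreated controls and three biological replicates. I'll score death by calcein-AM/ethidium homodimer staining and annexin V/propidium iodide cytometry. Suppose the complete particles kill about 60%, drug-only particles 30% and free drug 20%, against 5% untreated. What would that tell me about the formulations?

I first wonder whether the carrier could be doing the killing. Washed, coated UiO-66 is generally well tolerated at 40 µg/mL for three hours, and methanol washing and drying should leave little synthesis solvent. Both formulations also share it, so it would have to become much more toxic in one to explain 60% against 30%. That seems unlikely.

Next I compare doses. Free tirapazamine at 40 µg/mL is about 225 µM. If that mass refers to whole particles, an illustrative 10% loading supplies only about 22 µM, so the particles would be achieving more with less drug.

Could the perfluorocarbon be activating the drug by removing oxygen? It could hold at most roughly 0.1 nmol per millilitre of medium, against about 200 nmol dissolved and continually replenished. I would not infer hypoxia, since altered drug retention, uptake or membrane damage could explain the gain.

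I would conclude that the complete formulation is the most cytotoxic, and that including perfluorotributylamine roughly doubles killing, from 25 to 55 percentage points above background. Drug-only particles have a smaller edge over free drug. That ranking stands, while explaining it would take measured drug loadings and drug-free particles with and without perfluorotributylamine.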